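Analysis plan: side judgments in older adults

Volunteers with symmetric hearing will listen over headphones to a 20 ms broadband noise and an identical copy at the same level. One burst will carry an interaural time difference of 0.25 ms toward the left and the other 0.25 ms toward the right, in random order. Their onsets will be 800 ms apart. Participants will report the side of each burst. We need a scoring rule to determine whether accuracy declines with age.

We will score each burst by its own interaural time difference. Joint analysis would be needed if the copy overlapped the original at a short delay. Interference then pulls the image toward the lag when level differences agree across frequency, while the lead wins when they alternate. Our bursts are separated by 780 ms of silence, so they cannot interfere and will be heard as separate events. A response is therefore correct when it names the ear that received that burst first. We will model accuracy against age using logistic regression with a random intercept for each participant.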